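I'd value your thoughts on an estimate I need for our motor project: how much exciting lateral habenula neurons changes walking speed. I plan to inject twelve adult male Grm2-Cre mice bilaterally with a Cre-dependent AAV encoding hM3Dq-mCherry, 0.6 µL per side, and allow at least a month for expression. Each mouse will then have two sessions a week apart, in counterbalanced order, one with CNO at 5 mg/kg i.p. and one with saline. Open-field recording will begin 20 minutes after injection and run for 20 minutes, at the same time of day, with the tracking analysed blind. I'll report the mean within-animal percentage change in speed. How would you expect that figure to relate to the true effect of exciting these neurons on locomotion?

Let's write the measured difference as the effect of exciting the neurons plus anything CNO does by itself. Saline accounts for handling and injection, and counterbalancing spreads arena habituation across treatments, but neither removes that second term.

Some CNO converts to clozapine, which can reduce movement. If we assume conversion of a few percent, 5 mg/kg corresponds very roughly to a tenth or a few tenths of a mg/kg of clozapine, appearing gradually. That is around or below where locomotor effects begin, and clear sedation generally needs more. We are also recording fairly early, at 20 to 40 minutes. Meanwhile, the lateral habenula strongly inhibits midbrain dopamine neurons through the rostromedial tegmental nucleus, so bilateral excitation should suppress movement substantially. To account for that, CNO alone would have to slow mice by tens of percent, which is unlikely here. It would matter if our measured change were only around ten percent.

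We should also consider spread, since 0.6 µL will reach beyond this small nucleus. Cre dependence restricts expression to Grm2-Cre cells, so we'd need a sizeable labelled population outside the habenula, with its own motor effect, to change the interpretation. That is less likely than the direct habenular explanation, and the mCherry map will show it.

I'd expect a clear fall in speed, with your percentage being a reasonable estimate of the effect of exciting these neurons at this dose and expression level. Any contribution from clozapine should be small and would slightly exaggerate the slowing. An mCherry-only group given CNO would put a number on it. Because average open-field speed includes pauses, we should also report speed during movement bouts if your motor question is specifically how fast the mice walk.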